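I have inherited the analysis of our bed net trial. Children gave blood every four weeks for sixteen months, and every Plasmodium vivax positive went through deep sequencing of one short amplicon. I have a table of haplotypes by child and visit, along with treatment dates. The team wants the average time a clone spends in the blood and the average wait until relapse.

Read depth won't help me here, because a relapse can match its predecessor at this one locus. A relapse model will tend to chop long infections into short ones, pulling both averages down. I'll fit it, then simulate our visits with true durations up to several times my estimate and refit with identical priors. Any duration that returns my answer stays plausible. The bias is established for only one model family, so this check matters. Unless long durations are recovered, I'll present both averages as probable lower bounds and say that clones may persist much longer.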